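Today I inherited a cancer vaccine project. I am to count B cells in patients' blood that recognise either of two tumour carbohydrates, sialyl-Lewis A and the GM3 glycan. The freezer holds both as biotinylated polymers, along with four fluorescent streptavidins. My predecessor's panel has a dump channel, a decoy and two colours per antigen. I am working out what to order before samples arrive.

Both glycans carry α2,3-linked sialic acid, which catches my eye. Siglecs on B cells could bind the sugar itself, passing my dump, decoy and dual-colour gates. For group B Streptococcus capsules, the remedy is 10 µg/mL anti-Siglec-9 before the probes, so I will start there. Evidence is thin even for those capsules, and my glycans need blockers tested afresh. I will split samples, looking for fewer cells binding both antigens while single-antigen cells remain. I will count only cells with exactly their antigen's two colours, and list cross-binders separately.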